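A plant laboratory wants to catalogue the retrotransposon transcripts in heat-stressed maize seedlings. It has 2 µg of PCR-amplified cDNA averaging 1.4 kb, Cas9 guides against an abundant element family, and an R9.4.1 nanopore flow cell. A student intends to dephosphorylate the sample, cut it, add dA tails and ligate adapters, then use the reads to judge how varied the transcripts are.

**What might the student wrongly conclude?**

Sparse reads could suggest scarce transcripts, when over half the available pores are probably occupied by adapter.

**Why is phosphatase insufficient?**

It spares cDNA's plentiful 3′ hydroxyls. These apparently join one adapter strand, carrying unproductive adapters through cleanup.

**What should change?**

Before dephosphorylation, block those ends with terminal transferase and 0.1 mM ddGTP for two hours at 37 °C, then heat-inactivate and purify. Adapter occupancy should almost disappear. After cutting, digest the bound Cas9 with protease for roughly fourfold more data, inactivating the protease before tailing.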